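Microscopists test whether mutant lamins can build the mesh lining the nucleus by checking where the proteins settle and how freely they move. Yet a lipid anchor can hold a poorly assembling mutant in place, so that it passes both tests. An outcome with two supports can survive losing one.

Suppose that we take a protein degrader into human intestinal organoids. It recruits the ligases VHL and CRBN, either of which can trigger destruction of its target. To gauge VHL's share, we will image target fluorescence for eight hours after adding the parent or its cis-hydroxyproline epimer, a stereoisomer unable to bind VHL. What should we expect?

The images record an end result that two mechanisms can produce, and whichever remains can disguise the other's absence. CRBN corresponds to the anchor and VHL to assembly. Fluorescence should still fade with the epimer, perhaps enough to suggest wrongly that VHL adds nothing.

The analogy cannot say how fast. In cultured cells an epimer can match or outdo its parent despite a large VHL contribution, probably because more compound is available inside. Whether that happens in organoids needs testing, and it means that the control molecule itself is suspect.

Measure VHL's share using the parent alone, in matched wild-type and VHL-knockout organoids. Separately, compare how well the two compounds occupy CRBN in live and lysed organoid cells. If only intact cells favour the epimer, greater exposure is the likely explanation.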